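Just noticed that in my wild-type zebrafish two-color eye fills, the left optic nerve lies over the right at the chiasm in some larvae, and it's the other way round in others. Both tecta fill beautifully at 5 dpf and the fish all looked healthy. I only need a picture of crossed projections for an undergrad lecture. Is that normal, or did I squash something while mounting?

That's normal, and you didn't squash anything. Zebrafish optic nerves cross completely, and which one lies on top varies between individuals. Mounting pressure can flatten or shift the chiasm, but it can't swap the order of two nerves attached at both ends. With both tecta filling well, just use your brightest, most symmetrical larva.

If you still need to take the picture, mount it in about 1% low-melting-point agarose. A ventral view shows the crossing most clearly, while a dorsal view better shows each eye supplying the opposite tectum. A 10x or 20x confocal stack at 2 to 3 µm steps is plenty, with the channels collected sequentially to avoid bleed-through. Set the exposure for the axons and let the injected eyes saturate.

For the slide, make a maximum projection in green and magenta, which works for color-blind students, and label the eyes, chiasm and tecta. If pigment or background obscures the crossing, project just the slices through the chiasm and add that as an inset.

It's worth telling the class that nearly half of human retinal axons stay on their own side, since their textbook diagram will look different from your fish.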